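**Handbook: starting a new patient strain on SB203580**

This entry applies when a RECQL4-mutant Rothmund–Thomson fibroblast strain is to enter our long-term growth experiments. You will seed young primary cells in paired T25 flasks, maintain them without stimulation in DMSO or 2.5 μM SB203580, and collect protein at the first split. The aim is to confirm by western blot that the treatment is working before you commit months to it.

1. Renew drug and vehicle daily, and lyse cells while they are dividing. This keeps exposure consistent and matches the conditions in which the check is known to apply.
2. Base the decision on a total MK2 blot. This choice matters most, because these cells lose activated MK2 under treatment while phospho-HSP27 (Ser82) stays level and phospho-p38 climbs. Either phospho-antibody could wrongly suggest failure.
3. Inspect the DMSO lane first. Unless it contains a doublet, record the run as inconclusive, as there is no starting signal to lose.
4. Authenticate the slower band, since MK2 isoforms can also run as a pair. It must increase with anisomycin (30 μM, 45 minutes) and be absent after phosphatase treatment of lysate.
5. Never increase the concentration to clear phospho-HSP27. Doing so risks inhibiting additional kinases such as JNK, which would confound the growth curves.
6. Read the treated lane. If the slower band is still there, review the drug and dosing log. If only the faster band remains, record "drug active," make no claim of complete inhibition, and start the experiment.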